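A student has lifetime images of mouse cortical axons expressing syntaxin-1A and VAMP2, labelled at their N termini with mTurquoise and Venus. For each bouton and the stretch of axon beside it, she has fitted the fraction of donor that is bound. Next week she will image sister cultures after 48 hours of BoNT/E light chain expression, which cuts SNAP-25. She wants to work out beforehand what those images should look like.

Start from what produces the signal. A donor decays quickly whenever an acceptor is close, whether or not the complex can drive fusion. The bound fraction, A1, therefore sums two pools.

Fusion leaves cis complexes, C, which spread about evenly along the axon. Boutons also hold a local pool, B, attributed to trans complexes. For a shaft without docked vesicles, and with C equilibrated:

A1(shaft) = C

A1(bouton) = C + B

Subtraction gives B = A1(bouton) − A1(shaft).

Now cut SNAP-25. Fusion stops supplying C, which clears over a day or two. It is tempting to set B to zero as well, since stable ternary complexes cannot form. However, both labelled proteins are intact and still associate in boutons. At matched acceptor expression:

A1(silenced shaft) ≈ background

A1(silenced bouton) ≈ untreated A1(bouton) − untreated A1(shaft)

The difference is usually 10–14 points, and syntaxin/VAMP2 runs several points above it. She should expect hotspots about 16% bound on nearly blank axons. Binary complexes promoted by the active zone are the likely explanation, although tethering could contribute, and she should confirm the size in her own cultures.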